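A cell biologist would naturally assume that mutating a lipid-binding pocket tests only lipid binding. In the scaffold protein TKS5, however, the standard double mutation also abolishes association with a membrane protein, and this mainly explains its failure to reach endosomes. A mutant's label records its designer's intention, while the altered region may serve other ends too.

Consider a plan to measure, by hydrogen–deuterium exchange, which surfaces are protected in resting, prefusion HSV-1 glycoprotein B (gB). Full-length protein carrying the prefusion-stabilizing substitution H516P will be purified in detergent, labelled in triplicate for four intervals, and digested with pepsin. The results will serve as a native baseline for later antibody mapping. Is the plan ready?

This plan also trusts a label, although a change that removes one state can remove others built on the same element. H516P stands where the double mutation did, with the postfusion state as its declared target and the closed prefusion state as the overlooked loss. Both have straight central helices, so the proline probably penalizes both. Exchange would probably overstate the resting protein's exposure around the apex.

The construct must therefore change, because H516P traps gB in an open, primed intermediate. Use wild-type residues 31–904, extracted in DDM/CHS at pH 8, which is about 80% closed. Since exchange samples the whole population, also run S392C/A527C without proline, whose disulfide makes closure uniform. Confirm both preparations by cryo-EM subclassification, and rely on wild type for peptides near the cross-link, which distorts the loop carrying residue 392.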